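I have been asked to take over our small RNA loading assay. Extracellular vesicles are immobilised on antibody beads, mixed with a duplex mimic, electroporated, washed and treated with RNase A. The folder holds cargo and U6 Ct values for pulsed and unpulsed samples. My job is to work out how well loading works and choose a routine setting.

Each cargo measurement combines RNA inside vesicles, L, with background, B, from mimic that clings to beads despite cleanup. The pulsed-to-unpulsed ratio is roughly (L + B)/B, so a large B drags it toward one even when loading succeeds. I therefore cannot simply pick a setting from this folder. Extra washes would cost vesicles, and extra RNase would achieve little.

I need a fresh run in which carrier reaches the beads first. I will resuspend them in half the final buffer volume, add poly(A) to 25 µg/mL and allow 5 minutes at room temperature. The remaining buffer follows, then mimic to 10 ng/µL. After treatment at 0, 1 or 3 kV/cm, samples go into 5 mM EDTA for 45 minutes on ice. I will wash once with 200 µg/mL RNase A and digest in fresh solution for 20 minutes.

Enrichment is E_cargo^ΔCt_cargo divided by E_U6^ΔCt_U6, where E is amplification per cycle and ΔCt is unpulsed minus pulsed, using identically blocked and stored samples. I expect 3 kV/cm to do best, but the evidence is narrow, so I will also verify that carrier reduces the unpulsed reading.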